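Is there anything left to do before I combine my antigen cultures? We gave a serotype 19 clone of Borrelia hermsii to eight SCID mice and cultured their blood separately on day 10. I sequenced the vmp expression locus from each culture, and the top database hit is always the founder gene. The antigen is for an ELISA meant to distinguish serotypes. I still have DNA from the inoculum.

Keep them separate, because most are probably mixed. Gene conversion happens without antibodies, so switched cells accumulate in SCID mice while the founder persists. A mixed culture can easily return the founder as its top hit.

Open the traces and look for overlapping peaks. Then run each amplicon, undigested and digested, beside that of the inoculum. Once you have excluded partial digestion, extra bands or fragments adding up to more than the amplicon suggest a mixture. Resolve doubtful cases by deep sequencing or amplicon cloning, allowing about 60 clones for a 95 percent chance of catching a 5 percent variant. Combine only cultures pure enough for your ELISA, and confirm the protein by immunoblot.

If few qualify, the most useful change is an earlier harvest with minimal outgrowth. Try day 3 if yield permits. The evidence for undetectable switching at that point comes from immunocompetent mice, and even the day-10 expectation rests on one strain, serotype and dose, so type serial samples in a pilot before fixing your schedule.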